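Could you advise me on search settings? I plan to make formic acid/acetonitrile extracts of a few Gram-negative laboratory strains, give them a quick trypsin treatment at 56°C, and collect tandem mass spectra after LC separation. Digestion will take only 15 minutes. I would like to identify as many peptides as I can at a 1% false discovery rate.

Raise the missed-cleavage limit to five, and let the mass, length and charge settings admit large peptides. Such digests leave many peptides with three to five uncut sites. The usual limit of two never scores them, so its output cannot reveal the loss. Five typically yields two to three times as many peptides for microwave-digested E. coli, P. aeruginosa and S. enterica in Orbitrap/MiCId searches. Check your setup by searching one run at two and five, both at 1% false discovery rate. Keep five if counts rise substantially, and otherwise use two.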